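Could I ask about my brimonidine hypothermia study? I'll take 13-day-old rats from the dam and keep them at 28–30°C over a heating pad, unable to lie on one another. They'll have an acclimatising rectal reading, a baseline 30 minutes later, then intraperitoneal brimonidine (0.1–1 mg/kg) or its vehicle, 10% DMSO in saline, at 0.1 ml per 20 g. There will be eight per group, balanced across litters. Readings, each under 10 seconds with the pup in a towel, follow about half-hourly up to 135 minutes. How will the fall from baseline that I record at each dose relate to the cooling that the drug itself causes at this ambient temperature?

I first wonder how much a pup would cool without brimonidine. At 13 days it has limited insulation, and 28–30°C is somewhat cooler than the nest, so separation may lower its temperature. However, it can generate heat in brown fat, it has a warm surface beneath it, and much of the initial settling should precede your baseline. Readings lasting under ten seconds in a towel should remove little heat. I would expect a remaining drift of roughly a few tenths of a degree, perhaps up to one.

Could the injection add much? Your volume is 5 ml/kg, delivering about 0.55 g/kg DMSO, well below the several grams per kilogram at which I would expect marked cooling. Even room-temperature fluid would lower body temperature by only about 0.1°C. Against this, brimonidine is an α2 agonist that readily reaches the immature brain and suppresses sympathetic heat production. I would roughly expect falls of a few degrees at effective doses, with the surroundings limiting their depth. Background cooling would need to be several times my estimate to rival that, and your vehicle group measures it directly.

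So I expect the recorded fall to be mostly drug-induced cooling, increasing with dose and possibly levelling off. Subtract the vehicle group's mean change at each matching time to estimate the drug's own effect. That correction should be small, mattering proportionally most at 0.1 mg/kg, and your design supports the measurement at this ambient temperature as it stands.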